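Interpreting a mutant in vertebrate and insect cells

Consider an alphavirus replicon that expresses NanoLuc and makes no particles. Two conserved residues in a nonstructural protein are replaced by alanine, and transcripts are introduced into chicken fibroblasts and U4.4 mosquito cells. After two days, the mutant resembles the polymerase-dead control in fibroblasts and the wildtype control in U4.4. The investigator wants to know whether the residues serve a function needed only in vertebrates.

A hasty report of a vertebrate-specific function could credit the mutant with light made by wildtype RNA. Error-prone copying generates revertants, which can dominate within 48 to 72 hours in one host, even without spreading. The polymerase-dead control cannot reveal this.

The essential step is to sequence the RNA in the mosquito cells. Save input transcript and harvest at 4, 12, 24, 48 and 72 hours. Digest template DNA and amplify across the substitutions by RT-PCR, including a reaction without reverse transcriptase. At each altered base in the traces, calculate:

Wildtype fraction = wildtype peak height / summed peak heights.

Sanger sequencing can miss variants below roughly 10 to 20 percent. Leftover input can also mask them, so use later samples unless RNA clearly exceeds the polymerase-dead level.

A rising fraction means the substitutions are costly in mosquitoes too. Evidence on how often takeover occurs is thin, and contamination can imitate it, so repeat from a fresh, verified clone. Infer tolerance only if the whole replicon's sequence remains stable and early kinetics match wildtype.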